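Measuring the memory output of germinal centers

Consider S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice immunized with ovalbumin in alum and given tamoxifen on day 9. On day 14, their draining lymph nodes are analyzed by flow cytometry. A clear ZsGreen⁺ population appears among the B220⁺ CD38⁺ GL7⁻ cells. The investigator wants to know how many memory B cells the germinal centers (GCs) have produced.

The usual approach counts every green memory cell, which can roughly double the true figure. S1pr2-CreERT2 also labels activated cells that become memory outside GCs. These arise throughout the response, so later tamoxifen does not help. Gating on switched isotypes loses about half the GC-derived cells, and antigen bait can enrich the contaminants.

Instead, record division history by crossing in Vav-tTA and Col1a1-tetO-H2B-mCherry. Doxycycline stops mCherry synthesis, so each division halves the signal. Inject 2 mg intraperitoneally on day 6, then supply 1 g/L in water with 5% sucrose for six days. Keep the tamoxifen and harvest dates.

In each mouse, set the mCherry boundary between follicular cells (high) and CD38⁻ GL7⁺ CD95⁺ GC cells (low). Count green memory cells on the low side, which have divided at least four times. Call them predominantly GC-derived, since extrafollicular proliferation also dilutes the signal.

Results differ between laboratories, so confirm that nearly all your GC cells are low and that high memory cells are almost entirely unswitched.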